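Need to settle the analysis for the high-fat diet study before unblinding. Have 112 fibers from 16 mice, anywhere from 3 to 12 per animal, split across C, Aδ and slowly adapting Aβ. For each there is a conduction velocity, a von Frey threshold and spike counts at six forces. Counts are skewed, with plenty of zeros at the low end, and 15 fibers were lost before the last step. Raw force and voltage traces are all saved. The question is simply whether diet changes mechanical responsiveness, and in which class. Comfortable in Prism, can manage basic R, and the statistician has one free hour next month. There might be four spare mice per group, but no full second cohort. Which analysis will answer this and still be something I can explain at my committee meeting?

Use a negative binomial mixed model on one number per fiber: total spikes across the force steps. It handles skewed counts and unequal sampling while recognizing that fibers from one mouse are related. Summing also removes most of the zeros.

If the 15 lost fibers are missing only the sixth force, sum the first five for everyone. In R's glmmTMB package, fit glmmTMB(total ~ diet * class + (1 | mouse), family = nbinom2, data = d). Use emmeans to get the diet ratio and 95% confidence interval in each class, with Holm correction across the three tests. Claiming that diet affects classes differently requires the interaction test. Your committee explanation is, "We compared spikes evoked by identical stimuli, allowing for which mouse each fiber came from."

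If many fibers dropped out earlier, or nociceptors mostly respond at the top force, model the individual steps instead, adding force as a factor, its interaction with class, and a random effect for fiber. You can make that choice now, while blinded. Never enter missing steps as zeros.

In Prism, plot force-response curves and one mean total per mouse for each class. Welch's tests on those means are your cross-check, and your fallback if the model won't fit. Keep threshold and conduction velocity secondary, and use the raw traces just to verify delivered forces and doubtful spikes. If firing changes but von Frey thresholds don't, report the effect on threshold as unresolved, since sizable shifts can fall between filaments. Each fiber's lowest effective force step gives a rough check.

Before unblinding, date a one-page plan with exclusions and run the script on dummy diet labels assigned by mouse. Bring both to the statistician, with residual plots from DHARMa. Include two checks for afterward: whether losses differ by diet, and whether six-step totals from complete fibers agree.

Decide about the spare mice now, too. I'd use them only if they are comparably aged and fed and a class is represented in too few animals, roughly under ten overall. Adding them after seeing a borderline result inflates false positives.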